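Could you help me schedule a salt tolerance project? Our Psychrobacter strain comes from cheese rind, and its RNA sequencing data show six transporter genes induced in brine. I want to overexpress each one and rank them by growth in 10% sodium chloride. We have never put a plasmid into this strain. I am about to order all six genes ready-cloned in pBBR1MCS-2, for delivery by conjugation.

Ordering everything in pBBR1MCS-2 is customary, but some Psychrobacter strains cannot maintain it, however efficient the mating. Laboratories report mixed outcomes, and it does work in at least one strain, so test yours before ordering.

Obtain a mobilizable shuttle with a native Psychrobacter replicon, or add a native plasmid's replication gene, promoter and origin to your backbone. Mate it empty into your isolate, beside the plain vector. Recover intact plasmid, and check that resistance persists through unselected growth as long as your salt assay. Then order the six genes in a backbone that passes.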